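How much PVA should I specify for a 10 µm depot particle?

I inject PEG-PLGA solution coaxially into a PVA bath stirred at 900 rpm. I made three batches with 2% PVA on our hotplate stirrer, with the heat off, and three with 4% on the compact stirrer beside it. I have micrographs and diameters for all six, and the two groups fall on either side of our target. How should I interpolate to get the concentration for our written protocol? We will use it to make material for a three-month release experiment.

Hold off on interpolating, because your line would connect points that differ in both PVA and stirrer. Two models set to the same rpm can give mean diameters about a third apart, which can exceed the effect of doubling PVA. The dial does not measure the agitation that breaks up your droplets, and replicates made on one instrument all share its bias.

Choose the stirrer that will make the release material. On it, prepare three independent batches of the missing concentration, keeping the vessel, bar and needle unchanged. Measure at least 200 particles per condition and compare batch means.

If the two concentrations still bracket 10 µm on that instrument, interpolate a candidate and confirm it with fresh batches, checking particle shape as well. If they no longer do, adjust speed or polymer concentration first. Write the particular stirrer into the protocol.

Do not rescale your existing diameters by a third. That figure rests on little evidence, and only making the same recipe on both of your instruments will reveal their offset.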